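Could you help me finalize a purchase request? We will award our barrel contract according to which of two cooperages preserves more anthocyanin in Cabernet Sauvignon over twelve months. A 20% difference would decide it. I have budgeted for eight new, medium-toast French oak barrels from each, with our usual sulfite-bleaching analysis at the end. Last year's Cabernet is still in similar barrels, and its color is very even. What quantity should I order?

Use last year's wine to choose the assay before ordering, because that choice could change the purchase roughly tenfold.

Even color is little reassurance. Your assay takes scaled sulfite-resistant color away from total pigment color, and little remains after extensive polymerization. Barrels from one cooper can therefore show an anthocyanin coefficient of variation (CV) of 30–50% alongside a color CV near 3%.

Sample the older barrels individually, and analyze every sample by bleaching and by either the pH-differential assay or HPLC. The latter two may bring the CV down to 3–10%. That expectation comes from sparse evidence on different wines, and its cause is unsettled, so rely on your own comparison.

Next, calculate barrels per cooperage as n = 2 × (2.8 × CV/20)², for 80% power at 5% significance. A CV of 40% calls for 63 each, so eight would usually miss the difference you care about. A CV of 10% gives four. The formula runs low at such small counts, but your eight would be ample.

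At twelve months, recalculate both CVs and put a confidence interval on the difference before awarding the contract.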